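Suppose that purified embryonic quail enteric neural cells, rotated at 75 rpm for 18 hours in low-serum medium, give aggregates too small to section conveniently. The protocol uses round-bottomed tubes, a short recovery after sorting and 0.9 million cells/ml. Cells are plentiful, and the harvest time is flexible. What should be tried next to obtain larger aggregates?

The process already begins with a crowded suspension, and the natural impulse is to add more. However, material enlarges clusters only if it joins existing ones. If it founds new clusters that later stay apart, each may receive less.

This probably occurs here, as maturing aggregates acquire a poorly adhesive crest-cell surface. Adding cells would spend the surplus on a multitude of small aggregates, and might suggest that larger ones are unattainable.

The first move is to dilute. Growth is self-limiting, but diameter still depends on density: it is similar from about 0.17 to 0.5 million cells/ml and falls at higher inputs. Run 0.3 million beside the original, expecting larger aggregates and fewer than a third as many per tube, and add tubes accordingly. If they remain too small, extend rotation, since diameter increases until at least 48 hours.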